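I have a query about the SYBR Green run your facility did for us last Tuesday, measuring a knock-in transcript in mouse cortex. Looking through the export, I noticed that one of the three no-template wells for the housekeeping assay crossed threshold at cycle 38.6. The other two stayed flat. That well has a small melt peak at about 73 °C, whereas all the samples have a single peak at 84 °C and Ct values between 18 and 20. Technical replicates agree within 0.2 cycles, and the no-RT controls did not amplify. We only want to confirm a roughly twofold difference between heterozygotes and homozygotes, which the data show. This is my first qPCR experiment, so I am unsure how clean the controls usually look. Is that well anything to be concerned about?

No, that well is nothing to worry about. A very late signal in one no-template well, melting well below the real product, is typical of primer dimer and is common with SYBR Green.

- Contamination with your amplicon would melt at about 84 °C, whereas this melts at 73 °C, and your samples show no such peak.
- The well came up more than 18 cycles after your samples, which corresponds to a signal several hundred thousand times smaller and cannot affect a twofold difference.
- Your tight replicates and flat no-RT controls indicate consistent pipetting and no meaningful genomic DNA contribution.

You can go ahead with the analysis without repeating the plate. A twofold difference is about one cycle after normalising to the housekeeping gene, so average the technical replicates and run your statistics on the ΔCt values, counting each mouse as one replicate. Just note in your records that one of three no-template wells gave a late product consistent with primer dimer.

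In future runs, a no-template well would deserve attention if it had the same melt peak as your samples, especially within about five to ten cycles of them.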